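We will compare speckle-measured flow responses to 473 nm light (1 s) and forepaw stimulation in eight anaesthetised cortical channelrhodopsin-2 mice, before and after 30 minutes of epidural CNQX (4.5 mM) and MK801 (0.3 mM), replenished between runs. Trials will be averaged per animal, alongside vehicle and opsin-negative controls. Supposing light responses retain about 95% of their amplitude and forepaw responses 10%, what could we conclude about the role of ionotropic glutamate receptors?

Topical blockade is easiest to trust on exposed cortex, where drugs readily reach the active synapses. Here they must cross the dura and possibly reach deep opsin-expressing neurons, so I wonder whether the light response simply escapes them. But mouse dura is thin, the concentrations are high and replenished, and the 90% forepaw loss indicates effective cortical blockade, given stable vehicle controls. Blue light also acts most strongly near the surface, where drug levels are highest. Some deep transmission might survive, but hardly enough to preserve 95% of a response that depended on it.

Speckle also assumes that illumination does not itself drive flow. A direct light effect would have to supply most of this response, which the opsin-negative mice would plainly reveal.

With those controls behaving as expected, I would conclude that direct optogenetic activation raises flow largely without AMPA/kainate or NMDA receptors, whereas the forepaw response requires them. Channelrhodopsin bypasses the synapses that sensory input needs to excite cortex, so the forepaw loss need not mean that these receptors signal to vessels. The result leaves open whether the light response uses metabotropic receptors, potassium or other mediators.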